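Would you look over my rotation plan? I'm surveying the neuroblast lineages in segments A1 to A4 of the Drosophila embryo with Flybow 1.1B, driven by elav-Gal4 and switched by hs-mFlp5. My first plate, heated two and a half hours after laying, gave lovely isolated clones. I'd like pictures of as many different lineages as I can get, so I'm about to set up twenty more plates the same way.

Most people shock early and scale up, but that keeps missing late-delaminating neuroblasts such as NB4-4 and NB6-4. Switching apparently happens after cells leave the neuroectoderm, often following their first division.

Divide your plates between two schedules instead, using one-hour collections at 25°C. Shock half at stages 5–8 (2.5–3.5 hours) for early lineages, and the rest at stage 11 (6–7 hours) for late lineages. Try 28 minutes at 37°C with the plates sealed, adjusting to keep clones distinct.

Give the early group 16–18 hours at 14.5°C plus 5.5 hours at 25°C. Give the late group 20 hours plus 2 hours at those temperatures. Photograph them live at stages 16–17.

First-born neurons will often be missing, so match clones to dye-labeled references by placement and remaining axons, allowing for low cell counts. These windows are practical starting points and may not deliver everything. Score each group as you go, and chase a scarce lineage by shocking closer to its delamination.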